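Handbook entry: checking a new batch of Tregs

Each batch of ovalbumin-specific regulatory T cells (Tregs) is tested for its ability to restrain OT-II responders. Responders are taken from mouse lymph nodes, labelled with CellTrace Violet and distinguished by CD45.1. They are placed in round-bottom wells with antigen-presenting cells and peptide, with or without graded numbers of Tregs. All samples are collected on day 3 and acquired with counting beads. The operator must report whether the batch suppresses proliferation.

One harvest can mislead when responders are recovered from the draining node of a living mouse. Divided cells leave control nodes, while antigen-specific Tregs appear to hold them back, so a suppressed node can contain more responders with less dye. Such experiments need consecutive harvests of node, spleen and target tissue.

Here the responders divide in wells, which they cannot leave. Use the ordinary day 3 comparison.

1. Resuspend and collect each whole well, adding the same quantity of beads to every sample. This makes the counts comparable.
2. Gate on live, single CD4-positive, CD45.1-positive cells. Unlabelled Tregs would otherwise resemble responders that had divided many times.
3. Locate generation zero with unstimulated responders, and confirm that stimulated responders without Tregs have divided well. Suppression cannot be judged against a failed response.
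4. Check that the peaks remain above background fluorescence. Once the dye is exhausted, further divisions are invisible and suppression may be understated.
5. Calculate responders per well as responder events multiplied by beads added, divided by bead events. Percentages alone shift simply because Tregs were added.
6. Fit the generations and calculate the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the number of cells in generation i. No descendants have emigrated, so the index describes the whole surviving population. Omit it if the peaks are too sparse to fit.
7. Compare viability across conditions, adding Annexin V if losses are suspected. Death can reduce counts without any change in division.
8. Compare replicate wells at each Treg ratio with the responder-only wells. A graded effect makes the conclusion more convincing.

Report the batch as suppressive if dye dilution and responder numbers fall as Tregs increase, with similar viability. Additional harvest days are unnecessary for this question.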